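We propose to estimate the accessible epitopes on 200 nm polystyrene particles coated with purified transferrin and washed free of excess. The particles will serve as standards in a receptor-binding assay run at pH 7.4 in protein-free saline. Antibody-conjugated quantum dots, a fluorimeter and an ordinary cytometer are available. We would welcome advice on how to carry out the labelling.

Counting by antibody misses any site that is covered. On blots of oxidant-treated cells, for instance, a protein's band can fade while the protein stays put, probably because a modification hides its epitope. For particles, 50% serum cuts labelling to about 5–20% of the buffer value, probably through a loose layer of surrounding proteins.

Such a layer needs dissolved protein to form from, however, and these standards will be used in saline that has none. Ordinary buffer labelling measures the relevant state.

Titrate the probe in that saline for an hour at 37 °C. Read near 10¹¹ particles/mL, so that each event contains many particles, and convert the plateau to approximate counts by measuring washed, labelled particles on both instruments, with standards from the same batch of dots.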